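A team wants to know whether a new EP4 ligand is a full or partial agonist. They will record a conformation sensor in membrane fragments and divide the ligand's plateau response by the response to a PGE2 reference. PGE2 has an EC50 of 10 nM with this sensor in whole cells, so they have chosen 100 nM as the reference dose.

A quick calculation could label a partial agonist as full, because the reference may be far from saturating.

An unamplified sensor follows occupancy, so with a Hill slope of one, concentration A gives the fractional response f = A/(A + EC50). However, occupancy depends on affinity, which prostanoid receptors often lose on fragmentation despite matched buffer. Plan for a membrane EC50 10 to 30 times higher.

For a shift s, the chosen dose gives f = 10/(10 + s). That is 0.91 without a shift, 0.50 at tenfold and 0.25 at 30-fold. The expected loss would thus inflate relative efficacy two- to fourfold.

Rearranging gives EC50 = A(1 − f)/f. Measure f by applying 100 nM and then saturating PGE2 to one sample. Confirm with eight half-log points from 3 nM to 10 µM, solubility permitting, and use the observed plateau as the denominator for efficacy.

The loss is not consistent across laboratories, so determine s yourself with whole cells run in parallel.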